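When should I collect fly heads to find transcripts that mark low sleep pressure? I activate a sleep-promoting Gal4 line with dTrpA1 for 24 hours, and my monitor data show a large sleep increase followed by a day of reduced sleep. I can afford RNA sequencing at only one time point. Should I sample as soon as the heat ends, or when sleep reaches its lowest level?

First establish that the reduction could reflect low pressure. Your driver's ventral nerve cord cells might cause it independently of brain-induced sleep, leaving you with mislabelled samples at either time. Rerun with and without tsh-Gal80, including corresponding parental controls, and image to confirm that only cord labelling is lost. Test whether Gal80 changes the baseline- and control-subtracted effect during activation and, separately, during recovery. If equally strong induction now leaves no reduction, postpone sequencing. If both survive, sample the Gal80 flies, although homeostasis remains unproven. Few data show how often drivers split this way.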